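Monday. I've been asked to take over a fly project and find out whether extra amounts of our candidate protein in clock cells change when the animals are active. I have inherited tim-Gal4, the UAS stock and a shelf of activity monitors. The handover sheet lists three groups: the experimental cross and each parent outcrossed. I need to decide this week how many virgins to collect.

What would a positive result from those three groups mean? Only one makes a Gal4-driven protein, so I couldn't separate our candidate's function from the cost of producing it. With this driver, even β-galactosidase can move the day/night balance and leave period and rhythm strength alone. That could be my whole effect, however many flies I load.

So I need virgins for seven genotypes: the driver crossed to our candidate, lacZ and luciferase, plus all four parents outcrossed. I'll match backgrounds and copy numbers, and vectors and landing sites if I can. About 32 flies of each will run side by side through five light-dark days and at least four dark days.

Each fly gets a score per lighting condition: mean day activity minus mean night activity, divided by their sum. Comparing the reporters with their parents will show how large the generic shift is here. The deciding Tukey comparisons are our candidate against each reporter. I'll call it specific only if it consistently differs from both and from its parents, and the UAS-only stocks don't account for the gap.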